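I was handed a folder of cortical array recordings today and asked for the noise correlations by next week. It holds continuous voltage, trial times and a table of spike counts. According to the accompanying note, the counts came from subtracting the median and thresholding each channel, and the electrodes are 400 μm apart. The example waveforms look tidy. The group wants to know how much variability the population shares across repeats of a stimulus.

What catches my eye is that only a median subtraction came before the threshold. That handles voltage common to the entire array, but a patch of electrodes can still share background and cross together, even at this spacing. Tidy waveforms wouldn't reveal it. With Poisson-like counts, an artifact share c gives roughly c + (1 − c)r_true, so a mere 5% would nearly double a true 0.05.

I'll start by asking how often each pair's events land within ±0.5 ms. Chance is the partner's rate times 1 ms. If everything sits there, the table may be fine. If many pairs exceed it, pruning channels won't rescue me, and I need to whiten the voltage before detection. Luckily I have the traces, since with timestamps alone I could only report the excess and warn of inflation.

To get X, I'll high-pass at 300 Hz (third-order Butterworth, forward and backward), drop dead channels and take off the across-channel median. Its channel covariance EΛEᵀ gives me W = E(Λ + εI)^(−1/2)Eᵀ, with just enough ε to tame near-zero eigenvalues. That is ZCA, so the outputs still belong to their electrodes.

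But that first covariance includes spikes, and I want to model only background. So I'll find everything past 3σ in WX, leave those moments out of X, estimate the covariance again, and run all of X through the new W.

Then I can take downward crossings at 6σ of the whitened background, centre them on their minima, and adjust after viewing the shapes. Anything past 20σ goes, and of two minima within 0.2 ms, the lower stays.

This approach rests on little more than qualitative experience, so I want both versions of coincidences and correlations plotted over distance. I'm looking for the excess to disappear with most rates and waveforms preserved. If I lose spikes, correlations will shrink anyway, so I'll match rates. My write-up must also say that pooling and drift remain, and that real submillisecond synchrony could be altered.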